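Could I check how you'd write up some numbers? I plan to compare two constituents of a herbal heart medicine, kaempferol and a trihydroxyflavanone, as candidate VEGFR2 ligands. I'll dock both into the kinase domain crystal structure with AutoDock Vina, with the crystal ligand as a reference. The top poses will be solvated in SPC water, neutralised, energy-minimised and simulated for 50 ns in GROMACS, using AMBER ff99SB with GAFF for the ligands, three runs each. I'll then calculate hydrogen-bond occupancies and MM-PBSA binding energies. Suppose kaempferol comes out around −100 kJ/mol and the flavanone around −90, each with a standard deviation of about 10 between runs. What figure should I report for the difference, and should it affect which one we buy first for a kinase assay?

I'll start with the arithmetic. The means differ by 10 kJ/mol in favour of kaempferol. With a standard deviation of 10 and three runs each, each mean has a standard error of about 5.8, and their difference has one of about 8.2. With four degrees of freedom, the 95% interval is roughly 23 kJ/mol on either side, so it comfortably includes zero.

I wonder next whether the complexes might still be drifting at 50 ns. Small, fairly rigid ligands in a crystallographic kinase pocket usually relax locally within several nanoseconds, although slower loop motions will remain undersampled. I would discard the initial relaxation and compare early and late blocks of each run. To make the ranking convincing, drift would have to be hiding a further separation of tens of kJ/mol, such as from one ligand leaving its pose. Nothing here suggests that, and smaller drift would leave the comparison just as unresolved.

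I also have to consider what MM-PBSA measures. Taken literally, −100 kJ/mol would mean implausibly tight binding for a flavonoid, so I would treat these values as scores that usually omit entropy and depend on the solvent model. Some error cancels between similar compounds, but a planar flavonol and a puckered flavanone can easily retain a relative error of around 10 kJ/mol. I therefore wouldn't convert the gap into an affinity ratio.

I would report kaempferol minus flavanone as −10 ± 8 kJ/mol (standard error, three runs each; 95% interval about −33 to +13), and state that the calculation does not distinguish them. It should have little bearing on the purchase. I would buy both if affordable, or otherwise choose on price, purity and solubility, using kaempferol's slightly better score only as a tie-breaker.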